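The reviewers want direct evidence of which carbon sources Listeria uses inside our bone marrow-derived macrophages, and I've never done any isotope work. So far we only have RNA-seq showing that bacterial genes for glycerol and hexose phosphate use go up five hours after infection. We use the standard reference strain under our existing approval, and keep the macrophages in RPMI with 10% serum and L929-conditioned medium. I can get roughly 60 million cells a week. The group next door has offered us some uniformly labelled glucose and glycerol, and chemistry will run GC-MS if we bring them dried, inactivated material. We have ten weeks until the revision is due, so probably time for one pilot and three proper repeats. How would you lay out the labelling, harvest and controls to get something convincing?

I'd run parallel glucose and glycerol labellings, comparing bacterial and host amino acids. At infection, wash into glucose-free RPMI with dialysed serum, recombinant M-CSF and either 10 mM labelled glucose or 20 mM labelled glycerol. Even a little glucose can abolish glycerol labelling in both host and bacteria, giving a false negative. Harvest by six hours, since prolonged glucose withdrawal harms macrophages.

Pilot 10 million cells each for both tracers, infected and uninfected, plus an unlabelled infection. The glucose effect occurs in J774A.1 cells but is uncertain in yours, so add an infection with labelled glycerol plus unlabelled glucose, comparing labelling, viability and bacterial counts. Lyse gently, separate bacteria by differential centrifugation, inactivate by your validated method and dry. Request hydrolysis and TBDMS derivatisation. If signal is weak, pool more cells.

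Uninfected mock pellets reveal host carryover, while labelled diaminopimelate confirms bacterial incorporation. Host conversion of the tracers means this alone won't prove which compound was imported. Existing glycerol utilisation and hexose phosphate uptake mutants would test that, if your approval covers them. Finish the repeats by week seven to leave time for analysis.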